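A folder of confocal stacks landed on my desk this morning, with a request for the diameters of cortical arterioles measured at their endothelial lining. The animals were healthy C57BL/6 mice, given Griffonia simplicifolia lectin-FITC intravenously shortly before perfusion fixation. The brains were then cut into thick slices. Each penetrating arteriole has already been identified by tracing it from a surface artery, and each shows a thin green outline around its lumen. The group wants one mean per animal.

Can I take the green outline as endothelium? The case that would make me hesitate is a suspension of rat brain arterioles prepared with Liberase TM and trypsin. There the lectin can label smooth muscle while CD31-positive cells stay unstained. Reports from different labs are mixed, and with such a sample I would check by co-staining for CD31.

These are mouse vessels with their walls intact, however. No enzymes touched them, and the lectin arrived through the bloodstream, where the surface it meets is endothelium. This is its ordinary use, so I will measure in the ordinary way.

1. I will have the files coded so that I cannot tell which animal is which, and confirm the pixel size and slice spacing in the metadata.
2. I will choose one range of cortical depths for all animals, because arterioles taper as they descend.
3. Within that range I will select straight, clearly outlined segments, avoiding branch points, torn edges and collapsed stretches.
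4. At three positions along each segment, I will draw an intensity profile perpendicular to the vessel axis, through the optical plane where the lumen is widest.
5. I will take the distance between the two fluorescence peaks as the diameter at the endothelial lining.
6. I will average the three readings for each vessel, then average the vessels for each mouse, keeping the animal as the unit for any statistics.

The table will give each mouse's mean diameter, its spread and the number of arterioles measured. I will mention that these are dimensions in fixed tissue, which can differ from those in life. The methods can simply say that the endothelium was labeled with intravenous lectin. The stacks already contain what I need, so I can begin this afternoon.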